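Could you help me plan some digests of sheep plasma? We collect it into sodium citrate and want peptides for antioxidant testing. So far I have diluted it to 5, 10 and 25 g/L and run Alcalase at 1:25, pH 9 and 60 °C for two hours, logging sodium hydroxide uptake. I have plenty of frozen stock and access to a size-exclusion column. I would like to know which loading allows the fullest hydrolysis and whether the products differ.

Take out the small solutes before comparing loadings. In citrated bovine plasma, expect them to lower the degree of hydrolysis (DH) by about a third even at 5 g/L, and by more at high loading. Dilution does not reduce their amount per unit of enzyme, so even agreement between your two lowest runs would not establish a baseline. The evidence is limited and may not carry over to sheep, so test it this way.

1. Split one batch and keep part untreated.
2. Dialyse the rest cold against distilled water, using a cutoff near 14 kDa. Keep changing the water until its conductivity remains around 1 µS/cm.
3. Measure protein again, since dialysis changes its concentration. Base all dilutions and Alcalase doses for this portion on the new figure.
4. Digest both preparations under your usual conditions, at least at 5 and 25 g/L.
5. Calculate DH (%) = 100 × V × N / (m × α × h), where V is base volume in mL, N is normality and m is protein in grams. At your pH and temperature, α is 0.992. The bovine h of 8.3 meq/g is only a provisional value for sheep.
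6. Compare height and slope. The gap between preparations is the effect of dialysis, and a decline that dialysis abolishes should not be assigned to protein concentration. Confirm the gap by assaying free amino groups, which helps exclude titration artefacts.
7. Stop further digests at a matched DH and run them on your column. Equal DH can conceal different peptides. Lower loading may favour small ones and higher loading may favour radical scavenging, so measure activity directly.

Salts are suspected, but name citrate as the cause only if adding it back to dialysed plasma restores the suppression. If production will skip dialysis, choose your working loading from the untreated series.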